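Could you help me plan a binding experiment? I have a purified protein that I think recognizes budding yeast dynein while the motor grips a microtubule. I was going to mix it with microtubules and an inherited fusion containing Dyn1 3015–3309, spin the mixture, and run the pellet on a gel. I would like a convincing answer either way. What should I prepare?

Prepare a different fusion first. On the usual seryl-tRNA synthetase (SRS) scaffold, 3015–3309 behaves as the weak 89:82 stalk register, whatever its label says. It can partly hide an interaction, so an empty lane would settle little.

Join Dyn1 3097–3220 directly between 23 residues of SRS's outgoing helix and 29 of its return helix, without flexible linkers. Express at 16 °C and purify at pH 8.0. If your protein might touch the stalk, use 3019–3309 (85:82) cross-linked through K3077C/A3250C, and exclude reductants. Verify the boundaries, since four residues change the state.

Next, vary excess polymerized tubulin, T, and fit fraction bound = Bmax × T/(Kd + T). The graft should give about 1 µM, very roughly ninefold tighter than your inherited protein.

Check that your candidate does not pellet with microtubules alone. Then hold it constant, titrate the fusion, and plot recruitment against bound fusion. Include kinesin on SRS as a scaffold control. This readout comes from microscopy, so validate it for pelleting. Finally, confirm any state preference with the whole motor domain, comparing no nucleotide against ATP plus vanadate.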